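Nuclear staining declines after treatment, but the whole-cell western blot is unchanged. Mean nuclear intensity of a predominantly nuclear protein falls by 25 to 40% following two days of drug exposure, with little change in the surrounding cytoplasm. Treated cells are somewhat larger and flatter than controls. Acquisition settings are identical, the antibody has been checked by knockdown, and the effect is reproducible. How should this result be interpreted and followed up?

The likeliest explanation is that the same amount of protein is spread over a larger nuclear area. Flatter cells usually have wider, thinner nuclei, and an area increase of about 33 to 67% would account for your entire decline. The unchanged blot and cytoplasm fit this.

Reanalyse the existing images first. Segment nuclei on the DNA stain and compare area and background-subtracted integrated intensity, summarising by biological replicate. Widefield images will serve, but confocal data need summed stacks through the whole nucleus. Larger area with unchanged integrated signal supports dilution. Compare cells of similar DNA content too, because two days of treatment may cause G2 arrest or senescence.

If integrated signal also falls, consider redistribution, since protein dispersed through a large cytoplasm barely raises its mean intensity. Add a whole-cell stain and calculate the nuclear fraction of total signal. Confirm by fractionation, loading equal cell equivalents with histone H3 and tubulin as markers.

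If total staining per cell falls, repeat the blot with equal cell numbers and a dilution series, because equal protein loading does not measure amount per cell, and saturation can hide a modest loss. A remaining discrepancy suggests epitope masking, which you can test with methanol fixation or an antibody to another epitope.

Until then, report the result as reduced mean nuclear intensity, without claiming export or degradation.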